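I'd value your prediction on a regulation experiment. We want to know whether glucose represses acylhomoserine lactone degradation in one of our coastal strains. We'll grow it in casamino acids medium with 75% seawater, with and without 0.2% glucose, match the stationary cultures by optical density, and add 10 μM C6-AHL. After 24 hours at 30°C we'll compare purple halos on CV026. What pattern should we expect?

People will ask whether glucose simply gives you more cells, but matching the densities largely answers that.

The harder issue is that you are comparing two losses of signal, each in a medium that may cause loss on its own. If that background is large, both treatments hit zero and a real difference is hidden. If the treatment changes the background, a difference can appear that has nothing to do with the activity under study.

My expectation is no halo without glucose, and quite possibly none with it, whatever the enzyme is doing. You would conclude that degradation is constitutive even if glucose shut it off entirely. Nor would a halo with glucose prove repression, since sugar metabolism might have altered the medium.

I say this because seawater-based casamino acids medium, and seawater R2A too, can cancel the CV026 response to 10 μM C6-AHL with no bacteria involved. We don't know the mechanism, so buffering alone may not rescue it.

Apply your two treatments during growth, then assay both in phosphate-buffered saline (PBS). Pellet 0.5 mL of each matched culture, wash once, and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake at 30°C, sampling early as well as overnight, since repression may lift once glucose is gone. Compare the treatments only if the pH stays below 7.5 and AHL incubated in PBS without cells still gives a strong halo.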